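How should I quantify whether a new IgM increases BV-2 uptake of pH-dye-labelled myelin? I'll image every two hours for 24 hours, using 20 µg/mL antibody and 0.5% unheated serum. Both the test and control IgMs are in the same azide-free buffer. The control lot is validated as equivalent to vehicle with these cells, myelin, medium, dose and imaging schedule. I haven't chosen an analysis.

Preservative toxicity is the common worry, but your buffer is azide-free. The natural analysis divides one treatment by another, which misleads if the reference shifts the baseline. Control IgM can do that, lowering 24-hour myelin uptake so that an inactive antibody looks stimulatory. This requires the control to differ from vehicle, however, and yours is equivalent under exactly the conditions you will use. Either denominator will give much the same answer.

Go ahead with the ordinary isotype comparison. Subtract background, take the area under each 24-hour curve, and divide test by control within each experiment. Use the log ratios from at least three independent experiments to obtain a confidence interval, and report an increase if the interval for the ratio lies above 1.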